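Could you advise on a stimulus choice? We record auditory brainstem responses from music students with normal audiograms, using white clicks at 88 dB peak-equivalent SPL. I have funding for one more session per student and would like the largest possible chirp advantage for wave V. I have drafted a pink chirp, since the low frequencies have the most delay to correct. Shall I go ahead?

I would start with white. Loud chirps also shrink basal responses, probably by separating on-frequency drive from low-frequency drive reaching the same place. Pink deepens that loss without improving the percentage apical gain, so even wave V benefits less.

The evidence is limited, so pilot both spectra against clicks matched in spectrum and energy. Record in quiet and with matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz, then subtract successive responses. Align each band's waveforms and calculate 100 × (chirp − click)/click from their absolute areas. Watch for negative basal values, which shifted click data cannot reveal.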